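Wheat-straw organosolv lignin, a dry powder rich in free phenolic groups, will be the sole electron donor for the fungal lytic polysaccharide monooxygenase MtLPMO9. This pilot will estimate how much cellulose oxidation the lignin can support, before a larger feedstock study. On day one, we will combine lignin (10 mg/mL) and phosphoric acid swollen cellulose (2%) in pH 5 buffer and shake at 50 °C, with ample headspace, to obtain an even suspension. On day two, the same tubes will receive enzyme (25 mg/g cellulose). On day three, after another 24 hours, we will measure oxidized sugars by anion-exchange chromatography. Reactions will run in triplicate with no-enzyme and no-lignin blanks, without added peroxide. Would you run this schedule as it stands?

The enzyme loading works out to 0.5 mg/mL, roughly 15–20 µM, which should be ample, and pH 5 at 50 °C is reasonable for an enzyme from a thermophilic fungus. Omitting peroxide is also defensible, because lignin can both reduce the enzyme's copper and generate peroxide from oxygen. The blanks cover background chromatographic peaks and lignin-independent activity.

That reaction with oxygen, however, does not wait for the enzyme. The mixing step gives the lignin a full day of warm aeration, so the donor present on day two may differ from the powder being evaluated. Its most reactive groups may be spent, and peroxide may have accumulated.

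Phenolic oxidation is slow at pH 5, so the question is whether enough could occur to matter. Assuming 1–3 mmol of phenolic groups per gram, the tubes contain 10–30 mM, making wholesale exhaustion unlikely. Yet oxidation of only 1% could yield peroxide on the order of 100 µM, several times the enzyme concentration. Some would decompose, but whatever remained would meet the enzyme all at once. It could drive a burst of cleavage, crediting the 24-hour reaction with oxidant made the previous day, or damage the enzyme. Loss of the small, most readily oxidized fraction could meanwhile slow later turnover, although results differ between labs on whether pre-incubating lignin lowers the yield.

Neither blank would expose this. The no-enzyme tubes cannot turn accumulated peroxide into enzymatic product, and the no-lignin tubes lack its source. Triplicates would share the same bias. Its size and direction are unknown, but it bears directly on the quantity the pilot is meant to estimate, and it comes from a step intended only for mixing.

I would therefore change the schedule. Disperse the cellulose alone in buffer overnight, mix in the dry lignin briefly on day two immediately before adding enzyme, and measure 24 hours later with the planned blanks.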